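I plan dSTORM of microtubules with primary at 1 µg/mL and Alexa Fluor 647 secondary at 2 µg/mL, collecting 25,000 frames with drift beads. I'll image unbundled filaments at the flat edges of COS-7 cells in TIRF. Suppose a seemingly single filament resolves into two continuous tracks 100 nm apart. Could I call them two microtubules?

Yes, though generous labeling in a method that locates molecules singly made me pause. It causes trouble when many labels shine together, either crowded in focus or glowing beyond it. In whole plant roots, where the wall forces deeper illumination, your concentration can erase the filaments. Labs differ on this, so root workers should check dilutions down to about 0.04 µg/mL.

Your cells lie directly on the glass, however. TIRF excites only a thin layer, and the filaments there are sparse. These are the conditions that ordinary concentrations suit. Keep 2 µg/mL, acquire as planned, and report the two tracks as neighboring microtubules.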